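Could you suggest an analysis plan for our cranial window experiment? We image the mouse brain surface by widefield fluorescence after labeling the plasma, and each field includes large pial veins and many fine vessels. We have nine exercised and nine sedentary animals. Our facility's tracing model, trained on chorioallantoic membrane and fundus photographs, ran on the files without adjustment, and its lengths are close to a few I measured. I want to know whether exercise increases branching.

Start with the large pial veins. On unfamiliar fluorescence images, such a model can trace one thick vessel as a network and count a single fork several times. Short false links add many junctions and little length, so your length agreement cannot vouch for the counts. In skinfold chambers the excess can approach tenfold. The evidence is thin and errors vary with image type, so measure it in your windows as follows.

1. Write down which vessels count, including whether capillaries do, and hold both methods to that rule.
2. Take pilot images from both groups, covering the range of vessel widths. Select regions around the widest veins, plus a fine-vessel region for comparison.
3. Have one person mark junctions and trace lengths there before seeing the overlays.
4. Follow each wide vein on the overlay at high zoom. This is the most important step. There should be one centerline, and any loops, parallel tracks or rungs within the lumen are false.
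5. Confirm that each real fork has only one marker. Then look for traced artifacts, and finally for missed branches. Keep separate totals for false internal junctions, duplicates, artifacts and misses.
6. For identical regions, calculate automated/manual and plot manual minus automated against the mean of the two. Do this separately for branches and length. A downward slope means the excess grows with the count, so subtracting a constant will fail.
7. Compare the ratios between groups. If exercise widens veins, the model could report that as branching.

A stable ratio may still permit a relative comparison. If false junctions are common or unequal between groups, trace manually at roughly twelve minutes per image, retrain the model, or use length once you have validated it. Do not simply divide by ten. Filtering out junctions inside veins is untested and would need checking on fresh images.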